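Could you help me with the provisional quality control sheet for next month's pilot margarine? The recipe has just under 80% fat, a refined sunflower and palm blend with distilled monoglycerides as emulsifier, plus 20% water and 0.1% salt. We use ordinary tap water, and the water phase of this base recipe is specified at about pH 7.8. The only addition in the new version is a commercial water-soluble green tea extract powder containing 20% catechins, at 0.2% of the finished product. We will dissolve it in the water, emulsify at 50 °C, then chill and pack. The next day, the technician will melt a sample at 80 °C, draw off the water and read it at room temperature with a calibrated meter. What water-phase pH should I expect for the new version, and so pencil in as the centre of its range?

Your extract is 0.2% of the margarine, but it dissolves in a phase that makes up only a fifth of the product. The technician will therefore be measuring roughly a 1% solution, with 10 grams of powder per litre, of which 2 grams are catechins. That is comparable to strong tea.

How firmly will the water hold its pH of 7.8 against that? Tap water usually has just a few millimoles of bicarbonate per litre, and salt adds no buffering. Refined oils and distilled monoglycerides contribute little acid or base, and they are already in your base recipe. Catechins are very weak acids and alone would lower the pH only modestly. They are just a fifth of the powder, though, so what does the whole preparation do? Its catechin content cannot tell us. Limited experimental evidence suggests that such products can be surprisingly acidic, with about 0.2% bringing an otherwise unbuffered margarine water phase to between pH 4 and 4.5. Suppliers may acidify them to keep the catechins stable, although that cause is unproven and brands may differ.

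Your recipe has no milk solids or other buffer to resist this once the bicarbonate is spent. Small food acids also prefer water to fat, so they should come out with the technician's sample after melting. A sheet centred anywhere near neutral would therefore risk failing correctly made batches.

I would write in pH 4.3, marked as provisional. A quick reading of 1 gram of your extract in 100 millilitres of your tap water will reveal whether this lot behaves that way. Then set the final limits from the pilot margarine, read beside an extract-free sample.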